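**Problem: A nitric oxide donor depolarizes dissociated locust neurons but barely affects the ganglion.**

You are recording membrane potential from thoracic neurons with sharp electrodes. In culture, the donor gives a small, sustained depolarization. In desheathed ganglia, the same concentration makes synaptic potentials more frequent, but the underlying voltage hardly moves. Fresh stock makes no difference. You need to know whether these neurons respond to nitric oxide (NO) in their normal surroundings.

**Cause to check first:** The ganglion may already make enough NO to saturate the response, a condition called occlusion. Dissociation removes that supply along with the synapses, leaving cultured cells room to respond. The extra synaptic potentials do not establish that inhibition is canceling a depolarization.

**Remedy:** Turn off the tissue's NO production and repeat the original dose.

1. Look for NO synthase in nearby cells, using staining or published anatomy. NO diffuses, so a source needs no synapse onto your neuron.
2. Divide ganglia between synthase inhibitor and vehicle, incubated for equal times. A starting recipe from snail tissue is 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours.
3. Give both groups the concentration used in culture. The donor releases NO without the blocked enzyme.
4. Read the voltage between spikes before application, at 30 seconds and at 3 minutes. Calculate each response as voltage after minus voltage before.
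5. Compare the inhibited and vehicle groups directly. A return toward the culture response supports occlusion. Lengthen the incubation in further ganglia until recovery levels off.
6. Check the baseline. Losing a steady depolarizing signal should leave cells more negative, and an NO scavenger should do the same in untreated ganglia.

**If nothing recovers:** Investigate incomplete inhibition, poor drug penetration, opposing synaptic input and changes acquired in culture.

**Avoid:** Cadmium and low-calcium saline cannot settle this question. Besides stopping transmission, they can reduce NO synthesis and silence calcium-activated potassium channels through which NO may act, erasing even a direct response.

**Limits:** The evidence is thin and comes from one snail cell type in which NO was not measured. Weak or intermittent release, or brisk perfusion, makes saturation less likely, so run the comparison under your own recording conditions.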